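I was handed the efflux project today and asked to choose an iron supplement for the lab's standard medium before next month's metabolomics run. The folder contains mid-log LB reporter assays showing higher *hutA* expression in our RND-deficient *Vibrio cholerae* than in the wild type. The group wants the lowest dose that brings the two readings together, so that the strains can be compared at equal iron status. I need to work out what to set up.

Choosing a dose assumes that the mutant lacks iron, and this folder can't tell me that. Although *hutA* is under Fur control, it is also strongly induced by Cpx, the envelope stress system that comes on when efflux is lost. Retained vibriobactin seems to be the trigger.

A titration would probably look successful either way. Iron at 500 µM turns Cpx off, presumably by repressing siderophore synthesis, and deleting *vibF* turns it off too. I could end up erasing a stress response from our metabolomics samples while telling everyone I had corrected a deficiency. So the diagnosis comes first.

1. I'll assemble the wild type, the mutant and a *cpxR* deletion of each, and grow them together to mid-log in separate LB cultures.
2. I'll measure *hutA*, *irgA*, *tonB1* and *vibF*, dividing each efflux mutant's value by that of its efflux-proficient partner. These ratios matter most, because real shortage should lift several operons even without CpxR.
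3. I'll include a *cpxP* reporter to see whether Cpx is active.
4. I'll check that the panel can detect shortage in all four strains, using about 130 µM dipyridyl for an hour, with and without equimolar iron. Chelation can itself activate Cpx, so I need the deletions here too.
5. I'll compare growth in low-iron and supplemented medium, with and without *vibF*. If stopping siderophore synthesis cures a defect, I'll suspect toxicity from retained siderophore.

If several targets stay elevated without CpxR, I can justify titrating iron against those targets. If only *hutA* rises, and the rise needs CpxR, I'll report no evidence of iron limitation in LB and advise against supplementing on that basis.

I expect the second outcome, although the supporting evidence covers only one strain background. It wouldn't exclude local iron loss from respiratory proteins, which is still just a proposal. If the group changes media, I'll repeat the panel.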